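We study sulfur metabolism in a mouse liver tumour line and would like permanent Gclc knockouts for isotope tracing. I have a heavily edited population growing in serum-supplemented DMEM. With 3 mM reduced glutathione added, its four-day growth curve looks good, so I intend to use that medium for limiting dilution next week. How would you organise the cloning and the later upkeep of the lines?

Add 100 µM β-mercaptoethanol alongside the 3 mM glutathione, from dilution through routine culture. Use a 1:550 dilution of 55 mM stock, and dissolve the glutathione freshly in water, allowing 0.92 mg per mL of medium.

Your curve cannot predict cloning success. Glutathione alone can sustain four days of growth yet leave almost no colonies, and unedited cells in your population may be helping. Do not substitute glutathione ethyl ester, which may fail to restore the pool, or vitamin E, since death after this knockout can be mainly apoptotic.

This advice rests on two pancreatic cancer lines, and findings elsewhere are mixed, so check it in your liver cells. Retain slow colonies and confirm them by sequencing and immunoblotting. Then seed 1,000–3,000 knockout cells per 60 mm dish, with glutathione alone or both supplements, and count colonies on days 10 and 17. Also withdraw both for 96 hours. If BODIPY C11 oxidation rises and 10 µM vitamin E preserves viability, your line needs ferroptosis protection as well.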